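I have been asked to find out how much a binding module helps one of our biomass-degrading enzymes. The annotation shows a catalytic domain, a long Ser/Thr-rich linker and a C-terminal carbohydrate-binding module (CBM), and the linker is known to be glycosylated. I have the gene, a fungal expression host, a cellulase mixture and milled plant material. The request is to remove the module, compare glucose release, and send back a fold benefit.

My first decision is where to cut. If I remove only the CBM, I leave a glycosylated tail that might make the enzyme worse on biomass than having no tail at all. My fold benefit could then be several times too large, and neither a melting curve nor a model substrate would warn me.

So I need two truncations beside the full enzyme, one keeping the linker and one losing it. For the shorter, I will find the last catalytic helix in a model and leave a few residues after it. A flush cut risks instability, which would spoil this control too. I will check melting temperatures and hydrolyse well below them all.

Next I will vary molar doses at least a hundredfold against constant cellulase and interpolate equal-glucose doses at several targets, with error estimates. Shortest over full-length tells me what module and linker provide together. Tailed over shortest tells me what the tail does.

I should not assume a penalty, since published experience is divided. If my own tail ratio is near one, the controls agree. If it is clearly higher, I will send both numbers and emphasize the first.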